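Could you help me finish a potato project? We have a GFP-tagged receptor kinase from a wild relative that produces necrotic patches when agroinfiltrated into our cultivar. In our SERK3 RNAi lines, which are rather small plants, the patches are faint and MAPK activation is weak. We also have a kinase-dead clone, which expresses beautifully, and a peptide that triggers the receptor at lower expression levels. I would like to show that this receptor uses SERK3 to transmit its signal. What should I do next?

First find out how much receptor the RNAi leaves contain. Your kinase-dead clone is no guide to that, since a partner can support accumulation regardless of catalysis. Taking SERK3 away may leave too little receptor to cause necrosis. This concern rests on overexpressed SOBIR1 in Nicotiana benthamiana, and potato may behave differently.

1. Harvest RNAi and parental leaves before collapse, trying about 40 hours after infiltration with P19. Pull down the receptor from equal amounts of total protein, as crude extracts may show nothing. A weaker band makes your RNAi result ambiguous. An equal or stronger band rules out shortage.
2. Move the main experiment into the parental cultivar. Combine the receptor with a neutral construct, wild-type Arabidopsis BAK1, BAK1-D416N or BAK1-C408Y, leaving BAK1 untagged. Both mutants act by competing with the resident co-receptor. D416N lacks kinase activity, while C408Y keeps most of it but impairs immunity. Begin with each construct at an OD600 of 0.5 and P19 at 1, then optimise for potato.
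3. Confirm that all combinations yield similar amounts of receptor. If they differ, change the inoculum and repeat, or you will have recreated the original problem.
4. Run the pull-downs on a gel, including your kinase-dead receptor for background. Stain with Pro-Q Diamond and afterwards with Sypro Ruby. Divide each receptor band's Pro-Q value by its Sypro value, and scale the neutral treatment to 100%.
5. Score necrosis in parallel patches. A signalling role is supported if the mutants give less necrosis and less phosphorylation per receptor than wild-type BAK1 does.
6. Try the same mutants against the peptide response, to see whether the requirement extends to ligand perception.

None of this shows which kinase phosphorylates which, or in what order. Before suggesting that SERK3 stabilises the receptor, measure receptor mRNA and an unrelated membrane protein, because stunted plants may express transgenes poorly. Check whether the hairpin also suppresses other SERKs.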